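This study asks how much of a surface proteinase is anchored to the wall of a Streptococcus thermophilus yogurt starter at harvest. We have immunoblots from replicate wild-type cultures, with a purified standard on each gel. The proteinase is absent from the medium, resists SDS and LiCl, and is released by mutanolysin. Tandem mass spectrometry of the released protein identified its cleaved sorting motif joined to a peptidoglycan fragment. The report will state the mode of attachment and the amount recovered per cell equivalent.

We will quantify the mutanolysin band against the standard, within the linear range, and divide by the cell equivalents loaded, calculated as optical density times culture volume. We will report the mean and spread across cultures and describe the proteinase as covalently anchored.

That description would be unsafe if it rested on extraction behavior alone, since a tightly bound protein can also survive washes and emerge on digestion. Here the peptidoglycan-linked peptide has been identified, which demonstrates the bond directly. The analysis therefore proceeds without a sortase or motif mutant.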